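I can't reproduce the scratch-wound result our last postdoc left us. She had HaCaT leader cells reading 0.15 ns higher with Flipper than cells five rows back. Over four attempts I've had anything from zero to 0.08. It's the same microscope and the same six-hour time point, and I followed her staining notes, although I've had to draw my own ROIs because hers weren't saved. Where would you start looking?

I'd start with the ROIs. Free edges, junctions and cell interiors can differ by more than 0.15 ns, and only leaders have a free edge. If she outlined lamellipodia and you outline whole cells, that alone could explain it. In basal images on glass, the outer 1 to 2 µm reads high even without protrusion, probably because it includes unattached membrane, so recovering her number there wouldn't establish higher tension in leaders.

1. Reanalyse her raw files, if they survive, with your ROIs. If you get 0.15 ns, the difference lies in the experiment. If you get your usual values, it lies in the analysis. Without her files, split your images into free edge, junctions and interior, and check her old slides for outlines. Either way, measure with and without the outer 2 to 3 µm, since a protrusion-driven rise should extend further in.

2. Match the fit and focal plane. The long component and the intensity-weighted and amplitude-weighted means give different answers. Leaders are also flatter, so one plane can sample different membranes in the two groups.

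3. Compare the monolayers. HaCaT behaviour depends on calcium, serum lot, passage and days at confluence. If your wounds close more slowly or lack broad lamellipodia, thaw her stock and match her seeding.

4. Check staining. Dye reaches wound-edge cells more easily than packed ones, so compare photon counts and standardise the delay before imaging.

Ask her for one annotated screenshot before repeating anything, then fix the ROI rule and save the masks. If the effect appears only when comparing free edges with junctions, report it as regional, and test leaders against followers using junctions in both.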